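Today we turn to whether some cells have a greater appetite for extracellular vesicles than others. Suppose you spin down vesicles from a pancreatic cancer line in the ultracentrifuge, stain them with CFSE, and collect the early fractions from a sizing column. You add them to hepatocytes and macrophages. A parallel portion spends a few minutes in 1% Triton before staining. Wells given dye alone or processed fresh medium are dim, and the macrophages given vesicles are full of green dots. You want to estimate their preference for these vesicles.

The usual move is to divide macrophage signal by hepatocyte signal and assume that Triton supplies a blank. But the Triton sample may glow about as brightly as the untreated one. Some vesicles may survive, and protein clumps also bind CFSE and elute early. Your ratio could then reflect an appetite for clumps. The dim wells cannot settle this, since they never received anything made by the donor cells.

So examine what came off the column. Count particles, read fluorescence, and take electron micrographs, with and without treatment. Remaining membranes suggest trying longer lysis in a larger volume. Fluorescent particles lacking membranes suggest trying a density gradient. These are sensible but unvalidated responses, and the underlying evidence is narrow, so measure again.

Then give each cell type equal volumes from matched starting material. Subtract dye-only signal from both conditions, divide treated by untreated, and repeat with independent preparations. A small fraction supports a detergent-sensitive source. A fraction near one leaves vesicle uptake possible, but your ratio describes only CFSE-labeled material.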